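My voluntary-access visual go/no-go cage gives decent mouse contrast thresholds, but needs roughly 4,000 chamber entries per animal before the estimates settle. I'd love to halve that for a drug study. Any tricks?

I'd first stop counting every entry as a trial. Mice often wander in with no intention of working, and those visits look like misses, making thresholds slow to settle. In your existing data, plot performance at high contrast against visit duration. If brief visits are near chance, require a nose poke or a hold of about half a second before showing the stimulus. That is safer than excluding short visits afterwards, since leaving quickly can be a valid no-go response.

Next, place contrasts adaptively with QUEST+ or a similar method, starting from each animal's previous threshold and allowing for its false alarm rate. Keep your no-go proportion unchanged and make about 20% of go trials easy, to sustain motivation and measure lapses. If you currently run one trial per entry, allowing three to five may be the biggest saving of all.

For the drug study, use a counterbalanced crossover and fit all animals in one hierarchical model, so that individual thresholds needn't be as precise. Report initiation rate, lapses and false alarms separately, since sedation can masquerade as poorer vision.

Before committing, refit 2,000-entry blocks of old data with that model and compare the scatter with your expected effect. If the drug is short-acting, concentrate access in the hours after dosing, because later entries only dilute the effect.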